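Whenever a mixture is copied or captured, some sequences come through better than others, and looking harder at the product only confirms the distortion.

A plant can express two versions of one gene from duplicated first exons. When researchers amplify the transcripts, the minor version can dominate every replicate, probably because the two have different leader sequences. Changing the primer can reverse the majority.

In bacteria with extreme GC content, genome assemblies that start from short reads can omit whole gene clusters, possibly through library bias or collapsed repeats. Assembling long reads independently can reveal them. In both cases, it takes a second route to expose the first route's preferences.

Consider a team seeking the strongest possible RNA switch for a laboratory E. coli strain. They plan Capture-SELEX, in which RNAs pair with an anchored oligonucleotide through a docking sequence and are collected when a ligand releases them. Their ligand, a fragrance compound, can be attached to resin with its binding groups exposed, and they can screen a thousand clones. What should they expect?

The anchored oligonucleotide is their single route. RNAs whose own folds conceal the docking sequence will become scarce, like the disfavoured transcript, while ligand-responsive RNAs that dock well accumulate. The team could mistake the best survivor for the best available. Sparse evidence from yeast shows that the losses can include the strongest regulator, although that needs testing in bacteria.

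They should run about ten parallel rounds of column selection, which retains RNAs by binding to the immobilised ligand. Its late pools may look inactive, but deserve several hundred individual reporter assays in search of rare outliers. A confirmed winner that pairs poorly with the oligonucleotide would show what capture was missing.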